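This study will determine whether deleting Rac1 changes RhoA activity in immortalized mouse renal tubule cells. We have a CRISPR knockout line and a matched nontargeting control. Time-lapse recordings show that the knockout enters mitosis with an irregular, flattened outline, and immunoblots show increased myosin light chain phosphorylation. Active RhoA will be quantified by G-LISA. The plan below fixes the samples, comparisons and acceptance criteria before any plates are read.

A lysate reports the average of cells at every stage of the cycle, so a difference limited to one stage shrinks in proportion to that stage's share. Rac1 loss can increase RhoA activity in G2 alone. If a fifth of cells were in G2, a twofold increase would appear as about 1.2-fold. Our primary comparison will therefore be knockout against control in G2, with G1/S and asynchronous comparisons as secondary outcomes.

**Samples.** G2 cultures will receive approximately 9 µM RO-3306 for 16–20 hours. G1/S cultures will undergo a 16–18 hour block in 2 mM thymidine, 8–9 hours of release and a repeat block. Asynchronous cultures will receive vehicle. A pilot will set the minimum exposures that produce comparable DNA profiles without toxicity. All cultures will finish simultaneously, in unchanged serum and at similar subconfluent density.

**Harvest.** G2 cells will be lysed rapidly on ice with no recovery period. Knockouts may reach mitosis well ahead of controls once released, which would confound genotype with phase. We will not use nocodazole, because it arrests cells in mitosis, where Rac1-null cells are prone to die.

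**Acceptance.** Matched blots must show cyclin E enrichment at G1/S, cyclin B1 enrichment with low phospho-histone H3 in G2, and little cleaved caspase 3 throughout.

**Analysis.** Equal amounts of protein will be assayed from at least three independent experiments. We will report a genotype ratio and confidence interval for each condition, together with total RhoA and phosphorylated relative to total myosin light chain. An asynchronous ratio near one will not be taken to exclude a G2 effect.

**Interpretation.** Evidence for G2 specificity is confined to one drug-synchronized model, and arrest may itself affect signaling. Any increase will prompt rounding rescue tests with Y-27632 or 5 µM blebbistatin, confirmed in unsynchronized divisions. GEF-H1 knockdown will test the source of the excess activity.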